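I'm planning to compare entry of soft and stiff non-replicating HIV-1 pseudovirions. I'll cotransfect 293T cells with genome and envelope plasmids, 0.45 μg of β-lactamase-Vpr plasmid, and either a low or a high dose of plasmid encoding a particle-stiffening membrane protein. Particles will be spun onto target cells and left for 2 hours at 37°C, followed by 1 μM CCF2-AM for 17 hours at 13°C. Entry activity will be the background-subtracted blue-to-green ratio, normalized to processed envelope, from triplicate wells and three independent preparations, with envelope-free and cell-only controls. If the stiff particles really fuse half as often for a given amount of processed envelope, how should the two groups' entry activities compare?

The straightforward expectation is that the stiff particles will give about half the entry activity of the soft ones. Each fusion event delivers β-lactamase to the cytoplasm, where it converts green CCF2 to its blue product. Shifting to 13°C largely stops further fusion while allowing cleavage to continue, so within the assay's responsive range, the background-subtracted ratio tracks fusion during the two hours at 37°C.

What could undo this is a difference in enzyme load per particle, since normalizing to processed envelope would not correct for it. To erase the effect, stiff particles would have to carry about twice as much enzyme as soft ones. To turn it into a fourfold difference, they would have to carry about half as much.

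There is little reason to expect a shift that large. β-lactamase-Vpr is recruited through the p6 region of Gag, so loading depends mainly on the amount of reporter available relative to Gag. Both groups receive the same 0.45 μg of reporter plasmid and the same genome construct, and a membrane protein has no obvious reason to compete for that binding site. The higher plasmid dose could reduce expression of the other components, but it should lower Gag and reporter broadly together, affecting particle yield more than enzyme per particle. Any change in envelope incorporation is already accounted for in your comparison. Ordinary transfection variation will appear as scatter across the three independent preparations, which are the replicates to use for statistics.

The straightforward expectation therefore holds. The stiff group should show roughly 50% of the soft group's envelope-normalized entry activity, with envelope-free particles staying near the cell-only background.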